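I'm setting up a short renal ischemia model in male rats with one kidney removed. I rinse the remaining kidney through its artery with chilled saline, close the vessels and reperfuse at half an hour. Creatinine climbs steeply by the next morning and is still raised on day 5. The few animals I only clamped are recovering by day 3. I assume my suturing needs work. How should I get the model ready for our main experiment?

Blaming your suturing now could cost you many animals while leaving the cause untouched. Cold saline itself can produce deeper, longer injury than half an hour of warm, blood-filled ischemia, which rats tolerate fairly well. Adjusting its temperature is unlikely to help, since it does similar harm at 4 and 15 °C.

First, compare saline with HTK preservation solution, both at 4 °C, keeping the operation identical. HTK should injure less, and it works best that cold. Run shams, clamp-only rats and rats with vessel repair but no flush alongside, matching all ischemic periods.

Take creatinine and urea before surgery and on days 1, 3 and 5, and look particularly at necrosis on days 3–5. For group size, use 16(s/d)² + 1 plus losses, where d is your pilot's day 1 difference and s its standard deviation.

If HTK improves recovery, adopt it. If repair alone causes lasting dysfunction, work on technique. The evidence is thin and varies between labs, so let this comparison decide.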